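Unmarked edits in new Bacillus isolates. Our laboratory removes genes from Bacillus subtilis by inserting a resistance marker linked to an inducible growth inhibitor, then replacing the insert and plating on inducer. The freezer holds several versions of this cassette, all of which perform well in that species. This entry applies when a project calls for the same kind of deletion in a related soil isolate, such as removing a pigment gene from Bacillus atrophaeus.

1. Sequence each version's repressor, promoter, ribosome binding site, and toxin gene. Cassettes can pick up mutations during construction, so names are unreliable.
2. Check the isolate for a matching antitoxin, which could cancel selection.
3. Insert several versions at the intended locus in parallel. This matters most, because equal performance in B. subtilis does not make them interchangeable. Among oral streptococci, one repressor residue can be harmless in one species and cost a thousandfold in another. Those figures do not predict Bacillus, so measure directly.
4. Plate dilutions of several clones with and without inducer, and calculate R as uninduced CFU/mL divided by induced CFU/mL. Require at least 1,000 and normal uninduced growth, since leakiness favors suppressors.
5. Drop any version with R near one, because extra screening is impractical. If all fail, try a second locus to distinguish host from site.
6. For replacement frequency f, expect a correct fraction p = f/(f + 1/R). Pick ln(0.05)/ln(1 − p) colonies for a 95% chance of success.
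7. Run a no-DNA control to reveal background, then confirm marker loss and sequence the edit.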